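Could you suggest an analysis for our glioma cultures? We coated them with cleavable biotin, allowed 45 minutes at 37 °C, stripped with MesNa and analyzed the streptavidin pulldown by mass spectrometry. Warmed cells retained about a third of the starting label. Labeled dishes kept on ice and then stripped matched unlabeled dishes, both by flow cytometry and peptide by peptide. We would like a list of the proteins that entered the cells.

Any biotin left outside after stripping gets captured along with internalized protein. When that remainder is substantial relative to uptake, you mask intact cells with free streptavidin and wash before lysis. Your never-warmed dishes match unlabeled ones, however, and uptake is strong, so there is nothing detectable to mask.

Proceed normally. Subtract the cold control's peak area from each peptide, combine peptides by protein, and list those consistently above background. Stripping performance is uneven across laboratories, so check that control again in future batches.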